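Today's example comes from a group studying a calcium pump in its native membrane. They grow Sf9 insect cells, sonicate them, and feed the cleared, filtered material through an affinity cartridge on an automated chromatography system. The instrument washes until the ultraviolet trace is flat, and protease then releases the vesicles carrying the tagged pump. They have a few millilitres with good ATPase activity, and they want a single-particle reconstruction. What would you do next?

Run that eluate over a size-exclusion column and keep the void peak. That one step can transform both contrast and the way vesicles spread over a grid.

You may object that the wash trace was flat. But that only tells you what was coming off during the wash. Release adds protease and can free lingering proteins and fragments. You may never see them individually, yet together they probably fog the picture. A spin filter won't reliably rescue you, because it keeps everything above its cutoff. On the column, small things wander into the beads while the vesicles go straight past.

Let's walk through it, all at four degrees. You sonicate cells from about a litre in, say, 50 millimolar HEPES, pH 7.4, with 300 millimolar KCl. Clear at 12,000g for fifteen minutes, filter at 0.8 microns, and take the flowthrough from ten millilitres of Q-Sepharose. Bind to the affinity resin, where the working recipe includes 0.5 millimolar fluorinated fos-choline-8, below its critical micelle concentration. Wash well and cleave.

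Our group picks up here. Reduce to half a millilitre in a 100-kilodalton regenerated-cellulose filter, and spin for two minutes at 10,000g. Load a Superose 6 Increase 10/300 equilibrated in elution buffer. Collect the void, at around 8.5 to 9 millilitres, and save later fractions in case very small vesicles trail behind.

Concentrate to about thirty microlitres, put it on ice, and make grids at once. Glow-discharge R1.2/1.3 holey carbon at fifteen milliamps for thirty seconds. Add 2.5 microlitres at full humidity, wait five seconds, blot for two to five, and plunge into liquid ethane. Screen with and without ultrathin carbon.

These are working settings, and the evidence is slim. So freeze some pre-column material too, matching vesicle concentration and ice thickness, and let the images decide. A towering void peak can't show that your eluate was already clean, because scattering inflates vesicle absorbance.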